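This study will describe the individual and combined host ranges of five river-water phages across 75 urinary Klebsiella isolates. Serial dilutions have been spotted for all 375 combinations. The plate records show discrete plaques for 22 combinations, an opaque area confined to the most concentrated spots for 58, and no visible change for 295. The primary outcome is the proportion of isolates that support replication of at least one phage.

All 58 zone-only combinations will be tested for amplification in broth before host status is assigned. Counting plaques alone can miss replication that fails to spread through agar, whereas counting every zone would include non-productive effects. Perhaps only a minority will amplify, but the evidence is too limited to assume a rate.

Exponential-phase cultures will receive about 0.1 phage per cell and be shaken at 37 °C. Samples taken at 0 and 24 hours will be cleared of cells and titrated on the propagation strain. Controls will comprise cell-free phage, phage with its propagation strain, and isolate alone. Each combination will be run in duplicate in two independent experiments.

Amplification is defined as a reproducibly positive log10(final titre / starting titre) exceeding titration error and any cell-free change. Borderline combinations will be repeated. Results will read "amplified in broth without forming plaques" or "no amplification detected under these conditions", and untested combinations will remain undetermined.

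The primary outcome will include hosts from either assay, with the assay stated. Amplification will not be interpreted as growth suppression.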